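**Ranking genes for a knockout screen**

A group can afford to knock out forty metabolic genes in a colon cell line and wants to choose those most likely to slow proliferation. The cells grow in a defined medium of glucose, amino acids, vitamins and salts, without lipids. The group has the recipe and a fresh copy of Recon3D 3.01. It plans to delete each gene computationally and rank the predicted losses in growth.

Repair the model before deleting anything. Its phospholipids need the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which it cannot synthesise. A default triglyceride sink supplies them, making fatty acid synthesis genes look potentially dispensable, while closing sinks abolishes growth.

Close sinks, demands and uptake other than medium and oxygen. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, whose equal proportions are assumed. Then add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Confirm that every donor and biomass can be made, and only then rank deletions.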